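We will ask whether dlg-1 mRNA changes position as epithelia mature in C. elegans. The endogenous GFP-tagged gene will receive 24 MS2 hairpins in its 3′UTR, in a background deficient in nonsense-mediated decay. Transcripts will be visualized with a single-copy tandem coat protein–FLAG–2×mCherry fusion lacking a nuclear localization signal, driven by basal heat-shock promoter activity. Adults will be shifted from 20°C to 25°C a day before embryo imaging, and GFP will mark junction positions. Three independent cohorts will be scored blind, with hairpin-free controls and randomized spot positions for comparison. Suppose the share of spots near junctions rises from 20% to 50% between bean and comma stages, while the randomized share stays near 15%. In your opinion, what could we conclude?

My first question is whether the rise could be geometric. Junctions lengthen and cells change shape between bean and comma stages, so more cytoplasm might fall near a junction. But the randomized share stays near 15%, provided it is drawn from the cytoplasm of the same cells. Enrichment thus goes from about 1.3-fold to about 3.3-fold, which geometry doesn't explain.

Next I wonder whether coat protein on the 3′UTR disturbs translation. That could matter, since localization may depend on nascent DLG-1, and DLG-1 also supplies the junction marker. However, the hairpins lie outside the coding sequence, the coat protein carries no repressor, and disabling nonsense-mediated decay removes the main threat from a lengthened UTR. The measurement is also position, with the same label at both stages. A modest change in protein output might alter the exact percentages, but creating this rise would need a strong, stage-specific effect that directs RNA towards junctions. Reduced translation would more probably weaken localization. Normal junctional GFP and morphogenesis compared with hairpin-free embryos would make a serious disturbance unlikely.

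Could the spots be coat protein aggregates or leftover hairpin fragments? Low, single-copy expression limits aggregation, and the hairpin-free controls would expose it. Fragments would need to make up a large share of spots and gather at junctions specifically as the embryo matures, which I have no reason to expect. Coding-sequence smFISH in untagged embryos would be a useful independent confirmation.

I would conclude that labelled dlg-1 mRNA becomes substantially enriched near junctions between bean and comma stages, and that this very probably reflects the native transcript's behaviour. The data don't distinguish directed transport from diffusion with anchoring or local stabilization, and they don't show that the RNA is translated there or that its position is needed for junction maturation.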